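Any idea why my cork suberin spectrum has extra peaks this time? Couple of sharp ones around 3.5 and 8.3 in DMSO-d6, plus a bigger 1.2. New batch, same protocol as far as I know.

Most likely you've got carryover from the workup. In DMSO-d6, a singlet at 8.32 fits chloroform, which waxy suberin holds on to, and one at 3.51 fits polyethylene glycol from detergent or plasticware. The 1.2 peak is long-chain methylene, which suberin has anyway, so the extra could be leftover cork wax, grease or simply more dissolved sample.

Check the exact shifts first, with DMSO set to 2.50. If you used methanolysis, a singlet nearer 3.57 is probably suberin methyl esters, and together with the bigger 1.2 could just mean more monomers. If chloroform never touched the sample, consider formic acid or formate, at roughly 8.1 to 8.5. Water normally sits at 3.33 but can drift higher in acidic samples.

The quickest test is to dry some under high vacuum overnight at about 40 °C and rerun it at the same concentration, using a clean tube and fresh DMSO. Chloroform and water should shrink, while glycol, wax and esters stay. For anything remaining, run the workup without cork. If the peaks appear there, switch to fresh solvents and rinsed, ungreased glassware.

If that blank is clean, look to the cork itself, since lots vary in wax content. Extend the initial dichloromethane Soxhlet extraction until fresh washings leave no residue on evaporation.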